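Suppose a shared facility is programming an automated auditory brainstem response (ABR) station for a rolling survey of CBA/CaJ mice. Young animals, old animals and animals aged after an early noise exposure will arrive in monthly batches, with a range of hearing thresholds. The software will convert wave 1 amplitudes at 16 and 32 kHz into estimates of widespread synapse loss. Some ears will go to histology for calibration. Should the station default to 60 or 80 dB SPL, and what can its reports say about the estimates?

**1. Which default will give better estimates, and by how much?**

The better default is 60 dB SPL. The conventional 80 dB response is larger and does follow broad loss, but in this population it predicts synapse counts less accurately. Expect the lower level to reduce error by roughly half a synapse per inner hair cell, to around two. That puts the ABR about level with a good envelope following response, one using 1000 Hz rectangular modulation at 70 dB SPL, which outperforms the 80 dB ABR.

**2. How should the station turn a recording into a count?**

It should present 5 ms tone pips at 60 dB SPL, collect 512 artifact-free trials at each frequency, average them and measure wave 1 amplitude. Staff should obtain histological counts at the matching cochlear places in ears from all three groups, then fit a regression of count on amplitude. To find its error, they should predict counts for mice omitted from fitting, keeping each animal's data together. The station can then apply the equation to new arrivals. Mice with fresh focal noise damage fall outside this calibration, since a model built without such cases predicts them poorly at 60, 70 and 80 dB alike.

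**3. May the reports call the lower-level amplitude more specific to synapses?**

That takes a further check, because a response nearer threshold might partly be tracking the age-related hearing loss that accompanies synapse loss. Record the calibration ears at 60, 70 and 80 dB, compare cross-validated errors, and repeat with age and ABR threshold as covariates. If 60 dB wins both rounds, it carries synapse information beyond those factors. A win only before adjustment leaves specificity open, as adjusting for age also removes real differences in counts. If it never wins, return to the usual level. The facility should start with 60 dB as its default and build this check into calibration.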